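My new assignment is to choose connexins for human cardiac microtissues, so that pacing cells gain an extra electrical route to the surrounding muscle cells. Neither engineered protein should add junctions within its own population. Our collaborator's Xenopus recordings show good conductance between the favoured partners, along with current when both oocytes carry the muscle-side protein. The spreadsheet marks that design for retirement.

Retirement seems premature, since our tissue is human and oocyte self-coupling need not carry over. Support for that exception is limited, so I need my own measurement. Native cardiac junctions would swamp it, so I will use human cells lacking Cx43 and Cx45. After checking surface expression, I will compare dual patch recordings of each protein against itself, the two together, and untransfected pairs. If only the mixed pairing conducts, and the error bounds exclude troublesome leakage, the design stays. If self-coupling appears there too, I will request a redesign.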